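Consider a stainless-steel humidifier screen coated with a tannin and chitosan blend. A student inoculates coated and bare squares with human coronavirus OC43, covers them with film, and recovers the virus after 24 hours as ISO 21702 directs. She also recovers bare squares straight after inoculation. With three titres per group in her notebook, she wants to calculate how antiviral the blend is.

Surviving fractions multiply, so losses add on a log scale. Express all titres as mean log₁₀ values per cm², and call the immediate recovery U₀. Let d be natural decay, s the extra loss on bare steel, and a the extra loss on the coated article. The uncoated and coated titres are then:

U = U₀ − d − s

C = U₀ − d − a

The standard reduction is therefore U − C = a − s. It equals a only when s is negligible. For OC43 kept wet on steel filter for a day, s can reach four to five log, so even a powerful coating can return zero. Extra replicates cannot correct this.

The baseline supplies only the sum d + s. To split it, she needs an inert surface exposed for the same time. She should repeat the experiment with at least three empty sterile plastic dishes, keeping inoculum, film, incubation and recovery identical. Their titre is P = U₀ − d, which gives:

d = U₀ − P

s = P − U

a = P − C

She reports these beside U − C, labelling a as outside the standard. It may include exposed metal's action, and any surface loss may include retention as well as inactivation.

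The algebra requires measurable titres, so she checks the detection limit and the standard's minimum control recovery. If P and U both collapse, she shortens the exposure. If they are high and similar, the standard result is enough.

If s is large, she needs conditions that bring it towards zero. She places 75 µL on coated and bare 2.5 cm squares and on plastic, dries them uncovered in a safety cabinet for around three hours, then recovers and titrates. Once U is confirmed to be near P, U − C can be attributed to the coating.

Few materials have been examined this way, so s must be measured for each virus, substrate and exposure.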